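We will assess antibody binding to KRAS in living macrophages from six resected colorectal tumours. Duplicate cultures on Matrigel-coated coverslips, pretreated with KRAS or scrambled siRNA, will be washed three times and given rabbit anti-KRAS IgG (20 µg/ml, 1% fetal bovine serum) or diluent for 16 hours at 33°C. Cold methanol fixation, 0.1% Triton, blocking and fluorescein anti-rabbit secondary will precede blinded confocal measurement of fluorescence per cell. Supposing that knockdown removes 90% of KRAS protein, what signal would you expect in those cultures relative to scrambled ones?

KRAS sits on the cytoplasmic face of cell membranes, and an IgG of about 150 kDa does not readily cross an intact membrane. Macrophages nevertheless take up IgG very effectively. They sample the medium continuously by macropinocytosis, and their Fc receptors bind rabbit IgG regardless of its specificity. Antibody entering by either route goes into endosomes and lysosomes, where a membrane still separates it from KRAS. Very little is expected to escape into the cytosol.

Could this uptake be large enough to dominate the measurement? Here it very probably is. Sixteen hours at 20 µg/ml allows extensive loading, endocytosis remains active at 33°C, and washed cells in 1% fetal bovine serum have almost no competing IgG. Methanol and Triton then expose the internalized antibody to the secondary, which detects rabbit IgG whether or not it has bound KRAS. Blocking after fixation cannot undo that uptake. The diluent control measures only autofluorescence and secondary background, so it could be dark even if all the staining were unrelated to KRAS.

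I would therefore expect the knockdown cultures to be about as bright as the scrambled ones, probably with punctate cytoplasmic staining in both, despite losing 90% of their KRAS. A modest decrease would not establish specific binding either, because RAS signalling can influence macropinocytosis and so change how much antibody enters.

The design needs a nonimmune rabbit IgG control at the same concentration and duration in both siRNA groups. Fc blockade and co-staining for EEA1 or LAMP1 would help identify the route and location of uptake. Separately, staining cells after fixation and permeabilization, with Fc receptors blocked, would test whether the antibody gives a knockdown-sensitive signal when it can reach KRAS. A claim of binding in living cells would require signal outside vesicles that exceeds the control IgG and falls with knockdown. As planned, fluorescence per cell will mainly measure antibody uptake.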